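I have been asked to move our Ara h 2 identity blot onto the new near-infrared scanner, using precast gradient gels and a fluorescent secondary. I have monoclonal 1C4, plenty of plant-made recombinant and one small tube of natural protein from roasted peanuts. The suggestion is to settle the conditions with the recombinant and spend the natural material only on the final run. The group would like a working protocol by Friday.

What would optimizing on the recombinant tell me? It would check the transfer and scanner, but 1C4 sees that protein with or without reduction. The roasted peanut form can be invisible unless reduced. I could perfect a protocol that misses the only sample we care about, and I cannot count on new optics to rescue a primary antibody that has not bound.

I am tempted to spare all those disulfides, particularly as 1C4 works in ELISA, but neither point predicts its behavior on a membrane.

So the natural protein goes on my first gel. I will check whether the commercial loading buffer contains reductant, then prepare both proteins with 75 mM final DTT and with none. Each gets 10 minutes at 95 °C. I will start at 2 µg per lane, leave a gap between conditions and stain a duplicate with Coomassie.

DTT is my default, and a natural doublet around 16–18 kDa will confirm it on this setup. However precise the fluorescence readings look, I will not turn them into natural-to-recombinant ratios.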